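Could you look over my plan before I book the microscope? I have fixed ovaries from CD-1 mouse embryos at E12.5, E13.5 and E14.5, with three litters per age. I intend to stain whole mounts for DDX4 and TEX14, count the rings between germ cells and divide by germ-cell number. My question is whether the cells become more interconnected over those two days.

Add RacGAP and use it to define your bridges, keeping TEX14 as a separate maturity score. TEX14 builds up after a bridge forms, so expect it on about half of bridges at E12.5 and about nine in ten at E14.5. Your current plan could therefore show almost twice the connectivity without any real gain. Demanding both markers would lose the same young bridges.

Collect stacks at z-steps of 0.5 µm or less. With TEX14 switched off, mark each RacGAP ring or side-on bar that joins two DDX4-positive cells. Confirm its position in three dimensions, ideally against a membrane stain, since midbodies and remnants also carry RacGAP. Then switch TEX14 on and grade each bridge as absent, partial or complete, treating partial as positive.

For each ovary, report RacGAP bridges divided by germ cells in the same volume. That answers your question. Alongside it, report the TEX14-positive share of bridges. Measure that share at all three ages, because the figures I gave have a narrow evidence base and can shift with antibodies and staging.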